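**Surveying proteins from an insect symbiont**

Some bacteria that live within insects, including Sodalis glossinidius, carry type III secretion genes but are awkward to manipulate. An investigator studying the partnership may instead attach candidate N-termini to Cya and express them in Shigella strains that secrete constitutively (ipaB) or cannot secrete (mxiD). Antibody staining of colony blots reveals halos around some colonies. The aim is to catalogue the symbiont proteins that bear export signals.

A halo restricted to ipaB justifies inclusion. Exclusion requires a liquid-culture test, because an expressed fusion can be secreted without forming a halo. How often this happens with symbiont proteins is uncertain, so retest every candidate not already positive.

Fractionate both strains in exponential phase, concentrate supernatants about 25-fold relative to pellets, and detect Cya by immunoblotting. Verify for each construct that cAMP receptor protein remains cellular, indicating no lysis, and that ipaB exports IpaD.

Concentration can reveal insignificant traces of abundant proteins, so assess the secreted fraction, (S/c)/(S/c + P). S and P are unsaturated supernatant and pellet intensities, and c is the corresponding ratio of culture volumes loaded. No threshold is validated. Compare with known secreted and non-secreted fusions, and check specificity using cytosolic symbiont proteins.

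A clear fraction exported only by ipaB is positive. Complete retention, or a trace despite very high expression, is negative. Failed expression, failed controls or mxiD release is inconclusive. Record the assay used, and seek separate evidence for delivery into insect cells.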